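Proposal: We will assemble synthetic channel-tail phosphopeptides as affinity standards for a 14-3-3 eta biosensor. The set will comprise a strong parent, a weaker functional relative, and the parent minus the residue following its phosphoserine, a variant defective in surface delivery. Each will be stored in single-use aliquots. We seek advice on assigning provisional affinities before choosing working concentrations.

Review: One standard is known through a cellular failure, which totals everything that its mutation disturbs. Where functions rely on common parts, that total overstates the harm to any one. For comparison, a cysteine replacement in bacterially produced AMPK, an energy-sensing enzyme, also removes a phosphate supporting its drug pocket, so a functional enzyme can look unresponsive.

Your deletion likewise reduces phosphorylation, but your standards will arrive with their phosphates attached. Labelling this one "nonbinding" would put the set out of order and make a good sensor look nonspecific.

Although it behaves like a knockout in cells, the truncated phosphopeptide is only about 3- to 23-fold weaker than its parent, and can be tighter than a functional relative, so your relative needs its own titration. Assign it 3 to 25 times the parent's Kd. Confirm this by titrating 10 nM labelled peptide with 1 nM to 100 µM protein. Before relating these standards to cellular behaviour, measure each channel's phosphorylated fraction separately on phosphate-affinity gels.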